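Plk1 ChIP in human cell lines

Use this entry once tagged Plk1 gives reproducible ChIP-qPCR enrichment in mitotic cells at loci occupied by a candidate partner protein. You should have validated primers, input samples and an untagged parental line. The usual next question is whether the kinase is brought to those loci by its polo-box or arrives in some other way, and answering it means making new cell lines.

1. Make both a cleft mutant and a pincer mutant. This choice matters most. In Plk1, use W414F/V415A/L427A for the peptide-binding cleft and H538A/K540M for the phosphate pincer. A pincer mutation can cripple peptide binding in vitro yet leave much of the docking in cells. Yeast Cdc5 with that change keeps roughly 50–70% of its signal at cohesin, whereas the cleft allele W517F/V518A/L530A keeps almost none. The evidence is limited to one kinase and partner, and the pincer may suffice for yours, so compare them directly.

2. Express each tagged allele near the native level, and retain a wild-type copy that you can deplete. Cells without a working polo-box should not be expected to proliferate.

3. Synchronize the cells, deplete wild-type Plk1 before mitosis, and collect them in a mitotic arrest under continued depletion. Establish the timing by immunoblot. This keeps leftover wild-type protein and cell-cycle differences from confusing the comparison.

4. Check that the tagged proteins are equally abundant, because a scarce protein can give low signal whether or not it docks.

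5. Assay several loci with strong wild-type enrichment, since weak ones cannot separate partial from complete loss. From ChIP/input values, calculate the retained fraction as (mutant − untagged)/(wild type − untagged).

6. Read the two alleles together. If both reach background, the pincer was sufficient. If only the cleft mutant does, treat the pincer as a partial loss of function. Consider a second pathway only when signal survives the cleft mutation.

7. Replace candidate priming serines and threonines in the partner with alanine, in groups, including those outside Cdk consensus motifs. Verify that the partner remains on chromatin, then repeat the Plk1 ChIP. Cleft substitutions could affect folding, so a claim of phosphorylation dependence needs this separate support.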